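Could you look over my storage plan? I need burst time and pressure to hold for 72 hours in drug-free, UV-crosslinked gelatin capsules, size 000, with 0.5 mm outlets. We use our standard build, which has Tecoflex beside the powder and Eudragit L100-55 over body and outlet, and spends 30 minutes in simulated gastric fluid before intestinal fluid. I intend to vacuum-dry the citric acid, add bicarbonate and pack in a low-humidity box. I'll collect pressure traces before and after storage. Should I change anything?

Your plan is right for these capsules. Dried acid is costly when the gelatin has no enteric covering, since those capsules pressurize more slowly and burst at less than half the pressure. Yours have Eudragit and the half-hour gastric stage, which together lift pressure two- to threefold, with a further gain from Tecoflex. That build recovers the pressure and holds it for three days.

1. Dry the acid under vacuum at 55 °C for three nights, then give it a week in a desiccator.
2. Fill each capsule with 191 mg of acid and 228 mg of bicarbonate, keeping your box at 15–19% relative humidity.
3. Seal the foil pouches in that same air and keep them at room temperature. Leave out desiccant sachets, which turn the shells brittle.
4. Test fresh and stored capsules identically, transferring them promptly at 30 minutes. Shells can rupture after about an hour in gastric fluid.

Stability is established only as far as three days, so keep your 72-hour schedule and go ahead with drying both acid and air.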